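How can an analysis exaggerate an effect without any mistake in the arithmetic? In brain imaging, activity in one frontal region seems to follow the value of a choice. But it also follows confidence, which rises with value. Leave confidence out, effectively setting its contribution to zero, and value collects the credit.

Or take plastic particles absorbing a pollutant, first in a burst and then slowly. Force a single exponential through zero, and its rate constant swells to cover the burst. In both cases, something decided beforehand distorts what is estimated afterwards.

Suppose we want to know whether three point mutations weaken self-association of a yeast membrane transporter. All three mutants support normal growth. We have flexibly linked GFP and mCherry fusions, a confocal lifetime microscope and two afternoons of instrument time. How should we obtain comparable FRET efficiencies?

We too could decide something beforehand, the donor's lifetime without acceptor, and our answer would inherit any error. That lifetime is our zero intercept, and efficiency our rate constant. Set it too short and a harmless mutation appears disruptive. Set it too long and we could miss a real disruption.

In a receptor, a remote mutation can move this baseline as far as FRET itself does, with function intact. Nobody knows why, and for our transporter it is only a suspicion. To settle it, make a donor-only strain for wild type and for every mutant. On both afternoons, image each beside its donor-plus-acceptor partner. Divide the partner's amplitude-weighted lifetime by that of its own reference, and subtract the result from one.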